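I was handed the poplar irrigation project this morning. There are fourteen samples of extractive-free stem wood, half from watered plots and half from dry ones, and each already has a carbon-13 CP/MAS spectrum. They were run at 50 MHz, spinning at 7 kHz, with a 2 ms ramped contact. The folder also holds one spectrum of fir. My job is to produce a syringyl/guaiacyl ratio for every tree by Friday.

My first thought is to match the fir at 148 ppm and subtract it, leaving S. But fir brings its own shoulder at 153 ppm, which would probably eat into the very signal I want. I'd get roughly the right order, with ratios about halved and bunched together.

So I'll fit the peaks directly. I need S at 153 ppm, G at 148.5 and 146.5 ppm, and whatever overlaps them, all as pseudo-Voigts starting at 90% Gaussian. Without enriched wood, I'll estimate widths from the fir and my most S-rich tree, an untested compromise.

I'll tune one ordinary spectrum, giving the centers only about 0.1 ppm of freedom. Then I must lock positions, widths and shapes so that only amplitudes differ among trees. My ratio is the S area over the two G areas combined.

Seven fresh starts, working down to 10% Gaussian, will give me a mean and a standard deviation, though that won't establish accuracy. Not every lab finds the same behavior, so I'll look at residuals for the top and bottom trees and request HSQC on a few.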